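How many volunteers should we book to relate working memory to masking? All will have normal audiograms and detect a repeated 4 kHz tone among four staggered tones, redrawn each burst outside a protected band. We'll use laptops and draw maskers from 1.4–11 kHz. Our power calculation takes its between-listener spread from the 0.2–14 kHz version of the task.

Hearing loss is the familiar confound, but your audiograms deal with that.

You are borrowing variability from a task whose distractors were more widely scattered. When a few changing distractors close in on a target, people who used to pick it out easily can lose that advantage, probably through confusion, while those already struggling change little. Your best listeners may therefore join your worst. With less true spread against the same measurement noise, you could be underpowered and wrongly dismiss working memory.

Restricting this masker to about three octaves around the signal can raise thresholds by roughly 20 dB despite the protected band, and may halve their interquartile range. Those figures rest on small groups, so pilot before booking. Interleave both ranges in the same people, give the narrow tracks 20 dB extra headroom, and express thresholds relative to quiet. Repeat the tracks to estimate reliability, then calculate your sample size from the narrow range's own spread and reliability.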